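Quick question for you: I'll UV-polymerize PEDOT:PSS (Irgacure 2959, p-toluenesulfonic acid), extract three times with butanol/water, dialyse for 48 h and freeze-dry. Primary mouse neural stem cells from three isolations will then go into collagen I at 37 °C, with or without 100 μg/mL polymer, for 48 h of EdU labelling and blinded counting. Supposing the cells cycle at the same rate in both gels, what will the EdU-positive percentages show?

Your readout is the fraction of counted cells that passed through S phase, so a false difference would need the polymer to change either which cells remain or how well you detect their EdU. I would first consider toxicity from leftover monomer, photoinitiator or acid. These are small molecules that three extractions and 48 hours of dialysis should largely remove, and the cells never see the UV. Even a 1% residue would be only 1 μg/mL in a buffered gel. Death would also have to be substantial and selective: starting from 70% positive, losing a tenth of the labelled cells and none of the others only takes you to about 68%.

The polymer could also interfere with detection, since PSS can bind the copper used in the click reaction and PEDOT absorbs light. However, your dose supplies at most roughly 0.5 mM sulfonate, a weak ligand facing plenty of competing salt, against the millimolar copper in a typical reaction. Absorption through a thin gel at 0.01% polymer should be modest, and nuclei labelled for this long are bright enough that slight dimming will rarely turn a positive into a negative.

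Finally, 48 hours is long enough to label most actively cycling neural stem cells. That compresses real differences in cycle speed, but it cannot create a difference when the rates are equal.

You should therefore see about the same EdU-positive percentage in both gels, probably high in each, with scatter among the three isolations and no consistent polymer effect. The value will mostly reflect the share of cells that are cycling, so if you later want to demonstrate equal speed, add a time course with shorter labelling periods.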